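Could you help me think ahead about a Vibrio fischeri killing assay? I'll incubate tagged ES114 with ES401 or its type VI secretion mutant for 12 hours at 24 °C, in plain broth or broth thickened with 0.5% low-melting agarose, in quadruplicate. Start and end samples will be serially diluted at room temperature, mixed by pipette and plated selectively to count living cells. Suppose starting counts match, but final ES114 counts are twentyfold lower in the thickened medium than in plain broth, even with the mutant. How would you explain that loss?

At 24 °C, 0.5% low-melting agarose is likely to set into a soft gel, and it won't remelt during room-temperature dilution. Trapped cells grow into microcolonies, and pipetting leaves gel fragments that each yield one colony despite holding many cells. That could easily cause a twentyfold undercount, while the starting samples, still single cells, would match.

The loss persists with the mutant, so it isn't evidence of type VI killing. I'd suspect poor recovery first, although restricted oxygen could also reduce growth. Run ES114 alone in both media, homogenise thoroughly, and check dispersal microscopically. Avoid melting the gel, which would kill the cells, or switch to a non-gelling thickener such as polyvinylpyrrolidone.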